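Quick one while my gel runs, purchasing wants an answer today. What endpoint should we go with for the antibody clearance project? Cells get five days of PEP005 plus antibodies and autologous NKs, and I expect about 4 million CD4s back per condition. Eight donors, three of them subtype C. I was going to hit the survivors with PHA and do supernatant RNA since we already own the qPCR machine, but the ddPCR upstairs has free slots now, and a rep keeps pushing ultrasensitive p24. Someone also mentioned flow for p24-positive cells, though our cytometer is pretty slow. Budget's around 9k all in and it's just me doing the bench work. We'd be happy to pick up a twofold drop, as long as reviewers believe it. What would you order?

I'd stay with supernatant RNA and spend the money on replicate wells. Four million CD4s may contain only a few dozen cells or fewer that release virus, so sampling noise will limit you more than the instrument.

Order viral RNA extraction kits, one-step RT-qPCR mix, a quantified standard, an extraction control, CD4 isolation reagents, and an LTR or pol assay validated for subtype C. Eight donors with three arms (vehicle, PEP005 with control antibody, and PEP005 with test antibodies, all with NKs) at 16 wells each makes 384 extractions. Allow roughly 5k for extraction and PCR, 2k for cells and culture, and 2k for a pilot and repeats or extra donors.

Remove the NKs, wash well, rest for two days and plate 250,000 CD4s per well. Restimulate every arm with PHA, IL-2 and irradiated feeders, keeping antiretrovirals in throughout. Sample at plating to check carryover and harvest around day six. Report both total RNA and the frequency of positive wells, paired by donor. A consistent twofold drop against control antibody is plausible to detect across eight donors, but rarely within one.

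Pilot the control arms on two donors first, including one subtype C. Five days of PEP005 can leave cells hard to restimulate, and you need signal well above your quantification limit. If it's low, shorten the exposure or lengthen the rest. If every well is positive, add lower cell inputs.

Keep the vehicle arm even if the pilot looks good, since a PKC agonist alone can lower the second response in some donors and may hide clearance. Before looking at the test arm, flag donors whose PEP005 control falls below vehicle by more than replicate noise. Report everyone, together and grouped by flag, and treat a null in flagged donors as inconclusive.

I'd skip flow, since you'd spend hours collecting a handful of events. Proviral ddPCR could miss real killing because most proviruses, even intact ones, never reactivate, and the standard intact assay was designed for subtype B. Ultrasensitive p24 is the best second endpoint if reviewers want protein, so freeze spare supernatant and ask the rep to demonstrate it on your subtype C samples before you buy.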